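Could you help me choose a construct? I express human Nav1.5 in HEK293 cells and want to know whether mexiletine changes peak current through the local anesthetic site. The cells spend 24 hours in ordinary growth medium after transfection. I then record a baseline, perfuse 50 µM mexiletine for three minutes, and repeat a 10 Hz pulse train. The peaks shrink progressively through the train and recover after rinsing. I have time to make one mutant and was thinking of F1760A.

Peaks shrink like this when a drug blocks channels already at the membrane. F1760 is the main determinant of that block, so go ahead with F1760A.

Y1767A would come first if a day in mexiletine had left more current after washout, because that increase survives F1760A. Your cells meet the drug for only three minutes.

Run identical trains on wild type and mutant. For the last pulse, calculate block as 1 − (current in drug / baseline current). Much weaker block in F1760A supports action at the local anesthetic site.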